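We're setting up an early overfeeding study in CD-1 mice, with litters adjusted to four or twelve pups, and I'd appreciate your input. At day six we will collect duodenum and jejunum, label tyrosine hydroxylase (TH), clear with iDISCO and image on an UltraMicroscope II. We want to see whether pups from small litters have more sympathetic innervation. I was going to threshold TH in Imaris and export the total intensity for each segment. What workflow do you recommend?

Build your Imaris surface from autofluorescence, so acquire that channel too. A TH threshold cannot distinguish sparsely innervated wall from wall that is no longer there, and it readily selects incoming axon bundles.

In cleared neonatal mouse ileum those bundles are intensely bright, and pieces that pass visual inspection can be missing outer muscle together with the myenteric plexus. These are imaging observations whose effect on the readings has not been measured. The exclusions used there are also workable in duodenum and jejunum, so apply them directly.

Rotate each segment's 3D surface and mark any bare submucosal plexus. Restrict the region to wall in which both plexuses are complete. Next, cut out the bundles entering from the mesentery, the mucosa and the gut contents, and use the edited surface to mask TH. Allow for manual work on every segment and for discarding some tissue.

Export summed TH intensity and retained wall volume, divide the first by the second, and compare litter sizes on that ratio separately for duodenum and jejunum.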